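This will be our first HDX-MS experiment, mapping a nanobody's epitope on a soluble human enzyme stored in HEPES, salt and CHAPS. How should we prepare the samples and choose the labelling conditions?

I would exchange the enzyme out of CHAPS if it tolerates that, then compare enzyme alone with enzyme plus excess nanobody in identical buffer. CHAPS suppresses peptide signals and fouls the column.

1. Use size exclusion to move both proteins into 20 mM HEPES, 150 mM NaCl, pH 7.5. Confirm that the enzyme stays active and monodisperse overnight and still binds. Aim for about 200 µg of each, with enzyme at 20 to 40 µM.

2. Optimise digestion on undeuterated enzyme first, injecting 20 to 50 pmol over pepsin. Aim for over 85% coverage with overlapping peptides, and check again with nanobody present.

3. Incubate 10 µM enzyme with 20 µM nanobody for 30 minutes, giving the free enzyme matching buffer. After tenfold dilution, this keeps about 95% bound if the Kd is 50 nM. Weaker binders need more nanobody.

4. Dilute 5 µL into 45 µL of the same buffer in D2O, at a meter reading of 7.1 (pD 7.5). Label at a steady 20 °C for 10 seconds, 1 minute, 10 minutes and 1 hour, in triplicate and in random order.

5. Quench with an equal volume of ice-cold 200 mM glycine containing 2 to 4 M guanidine hydrochloride, adding 200 to 500 mM TCEP if the enzyme has disulfides. Check on a mock mixture that the final pH is 2.5.

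6. Inject immediately or flash freeze, and separate near 0 °C over about 10 minutes. Include undeuterated controls and blanks for carryover.

If the enzyme needs detergent, try about 0.02% DDM, which is usually easier on the analysis, and agree this with your facility first. If coverage is poor, try nepenthesin II.

Look for reduced uptake in overlapping peptides that form a surface patch. Protection can also be allosteric, so confirm the site with a few mutations. If you see no difference, add a labelling time of several hours, since stable regions exchange slowly.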